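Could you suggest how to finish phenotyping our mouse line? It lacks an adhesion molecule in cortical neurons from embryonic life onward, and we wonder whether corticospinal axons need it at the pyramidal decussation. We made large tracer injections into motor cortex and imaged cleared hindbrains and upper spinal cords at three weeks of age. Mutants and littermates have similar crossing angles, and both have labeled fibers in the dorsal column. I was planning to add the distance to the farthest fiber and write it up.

Measure whether the tract narrows after the decussation first. Many axons could stop there while the others cross and descend normally. Your angle, arrival and farthest-fiber scores would all come from that second group.

1. Use controls to fix the viewing plane, anatomical landmark, edge threshold and a short downstream search zone that ends before fibers branch away.
2. Working blind, measure perpendicular width at the turn and the greatest width within that zone.
3. Divide the downstream width by the turn width in every well-filled animal, including those with spinal labeling. Assign zero if fibers arrive but none continue, and list tracts that never arrive separately.
4. Make the comparison with littermates your main test for stalling. Record uncrossed or stray fibers separately.
5. If mutants score lower, look for endings at the decussation and examine each width. Splaying at the turn can imitate a stall, and splaying below it can hide one.

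This approach rests on a single frog choice point. Your tract changes shape as it crosses, so check that control ratios are reproducible without expecting them to equal 1. Report any reduction as narrowing, since width cannot tell you what fraction stopped.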